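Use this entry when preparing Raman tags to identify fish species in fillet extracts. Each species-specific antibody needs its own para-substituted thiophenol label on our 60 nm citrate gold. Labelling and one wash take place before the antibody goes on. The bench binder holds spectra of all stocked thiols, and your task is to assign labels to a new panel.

Picking the best-separated spectra from the binder is customary, but ignores whether the labelled gold will clump.

1. Look up each substituent's Hammett σp, because higher values predict better retention of stabilizing charge.
2. Set aside amino, hydroxy and methoxy, because these electron donors aggregate the colloid despite their polarity.
3. Compare bands among strongly positive candidates, starting with nitro and cyano, so that tags are both stable and distinguishable.
4. Check colour and absorbance against uncoated gold after washing both, because σp is only an approximate predictor. Discard violet batches or those with black sediment.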